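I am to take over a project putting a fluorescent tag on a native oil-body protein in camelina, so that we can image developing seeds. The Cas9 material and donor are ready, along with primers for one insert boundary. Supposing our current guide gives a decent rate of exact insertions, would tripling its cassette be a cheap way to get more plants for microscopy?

It could backfire without those primers telling me. In Arabidopsis, at ROS1, an already good guide gives severalfold fewer precise knock-ins from three or four cassettes, yet junction PCR keeps returning many positives. Camelina may not follow suit, and the picture varies between labs, so I need my own comparison. I'll transform one-copy and three-copy constructs in parallel, with everything else matched, and compare the fractions giving the correct whole allele with primers outside both homology arms. For now, the microscopy plants get one cassette.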